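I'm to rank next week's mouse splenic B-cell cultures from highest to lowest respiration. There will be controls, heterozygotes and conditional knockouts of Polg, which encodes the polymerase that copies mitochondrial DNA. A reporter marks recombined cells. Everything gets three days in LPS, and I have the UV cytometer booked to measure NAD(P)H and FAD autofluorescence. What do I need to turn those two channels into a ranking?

Most people would calculate FAD/(NAD(P)H+FAD) and put the highest value first, since acute inhibition raises NAD(P)H and lowers the ratio. That could put my worst culture on top. Activated B cells with impaired mitochondrial DNA replication can keep near-resting NAD(P)H, with FAD at or above control levels, so their ratio is higher although they respire less. Results differ between labs, so I need to establish the direction in our cells.

1. I'll prepare resting and activated cells of every genotype, activating with 10 µg/ml LPS for 72 hours.
2. I'll compare matching surface-marker subsets, including unrecombined cells from the same culture.
3. I'll equilibrate them in glucose-free assay medium for 45–60 minutes at 37 °C and 5% CO2.
4. I'll acquire at 20–22 °C, exciting at 355 nm and collecting NAD(P)H at 450/50 and FAD at 560/40. The ratio comes from live-cell medians.
5. I'll read separate aliquots with 10 mM glucose, which lowers the mutant ratio and may narrow the gap.
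6. In the glucose-free samples, I'll read scatter-matched cells before and after adding 10 µM oligomycin.

The last step decides how I read the rest. Activated controls should gain NAD(P)H, and if they don't, I'll check dose, activation and viability. Healthy resting cells can stay flat too, so a flat knockout counts only beside a responding control in the same state and medium.

If both genotypes respond, I won't call a defect from ratios alone. If the knockouts don't start higher, I won't assume a reversal. If they start higher and only controls respond, I'll suspect a defect and confirm it by oxygen consumption before ranking them.

Should the oligomycin run prove impossible, I'll hand over both fluorescence signals and leave the cultures unranked.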